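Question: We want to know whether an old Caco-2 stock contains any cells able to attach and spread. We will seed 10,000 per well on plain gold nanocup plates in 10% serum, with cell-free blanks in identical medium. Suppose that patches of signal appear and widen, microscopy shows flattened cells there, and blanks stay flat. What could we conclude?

Model answer: Drift from the medium is the obvious concern, but it would also appear in the blanks.

A surface-limited sensor under-reports samples that are scarce or weakly attached. Caco-2 can thus read lower here than with 100 µg/mL polyethyleneimine and 20,000 cells, a gain that varies between labs and should be checked before quantitative work.

That loss may well occur, but it can only hide cells. It cannot create spreading ones, and the question asks only whether any exist.

We could conclude that the stock contains cells able to attach and spread. Run the plan as written and accept that positive result, with no coating or denser repeat.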